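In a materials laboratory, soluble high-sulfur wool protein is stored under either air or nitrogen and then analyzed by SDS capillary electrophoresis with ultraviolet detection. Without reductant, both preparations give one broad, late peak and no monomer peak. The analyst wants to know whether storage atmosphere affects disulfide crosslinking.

1. How do these traces arise? Subunits migrate as oligomers whether one disulfide holds them or many, so unequal crosslinking can give matching peaks.

2. What could distinguish the preparations? Partial reduction should liberate lightly bonded subunits sooner. Treat thiol-blocked aliquots identically across increasing reductant doses. Compare oligomer area divided by total protein area where the nitrogen sample shows both forms, and verify with independent preparations.

3. Should the series stop at the standard reducing dose? No, such cysteine-rich material may be only partly reduced there. Continue until the oligomer peak collapses.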